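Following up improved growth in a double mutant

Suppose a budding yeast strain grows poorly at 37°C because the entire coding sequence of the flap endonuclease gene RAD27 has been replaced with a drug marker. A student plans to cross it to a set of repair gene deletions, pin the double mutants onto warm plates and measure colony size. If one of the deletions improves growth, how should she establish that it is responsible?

Improved growth needs special care when the sick strain still makes a heat-sensitive protein. Deleting RAD14 appears to rescue the ligase mutant cdc9-1, for example, but the double mutant retains ligase at the restrictive temperature. In such a strain, growth cannot be interpreted until the protein has been measured.

The student's strain has no RAD27 coding sequence. No Rad27 protein can return, so blotting for it would add nothing, and ordinary segregation and complementation tests are the right approach.

First, confirm both deletions by PCR, checking that the markers are in place and the coding sequences are absent.

Second, cross the single mutants afresh, sporulate the diploid and dissect tetrads. Incubate the spores for three to five days at 25°C, then score the markers. Fresh spores expose wrong calls from the pinned plates.

Third, spot serial dilutions of several spores of each genotype at 25°C and 37°C, keeping the wild type, both single mutants and the double mutant on the same plate. If the second deletion is responsible, better growth will follow its marker among the rad27Δ spores. If the two separate, another mutation is involved.

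Fourth, transform the double mutant with a low-copy plasmid carrying the second gene under its own promoter, and separately with empty vector. Compare their growth at 37°C on medium that selects for the plasmid. Restoring the gene should bring back the poor growth of rad27Δ, while the empty vector should leave the rescue intact. This step distinguishes the deletion from a closely linked mutation.

If the rescue segregates with the deletion and disappears when the gene is restored, the student should report that losing this gene suppresses the growth defect of rad27Δ.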